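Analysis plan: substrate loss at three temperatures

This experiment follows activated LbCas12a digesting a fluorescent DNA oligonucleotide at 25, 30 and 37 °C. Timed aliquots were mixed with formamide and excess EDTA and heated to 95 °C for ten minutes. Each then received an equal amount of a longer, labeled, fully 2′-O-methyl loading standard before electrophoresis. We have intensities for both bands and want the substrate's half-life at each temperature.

A standard exposed to activated LbCas12a can be cut despite complete 2′-O-methyl or phosphorothioate modification. That setting calls for locked nucleic acid throughout, as partial substitution only slows or redirects cleavage. Labs report mixed results, so check survival on a gel whenever such exposure occurs.

Here the enzyme was inactivated before the standard went in, so ordinary normalization is sound. We will divide each substrate intensity by its lane's standard, scale to time zero, and interpolate the time at which half remains for each temperature.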